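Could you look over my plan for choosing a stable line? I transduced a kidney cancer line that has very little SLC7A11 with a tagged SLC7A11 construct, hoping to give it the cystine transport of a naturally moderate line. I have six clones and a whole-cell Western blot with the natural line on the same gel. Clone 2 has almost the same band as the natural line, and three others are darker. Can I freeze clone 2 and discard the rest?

Calling clone 2 a match would probably overstate its transport. Even at moderate expression, added SLC7A11 tends to deliver less uptake than the same amount of endogenous protein, probably because it competes with other transporters for SLC3A2 to reach the surface.

Keep all six. Measure [14C]cystine uptake in the clones, parent and natural line together, unstressed and within the linear range. Subtract background, divide by cell number, and choose the clone closest to the natural line. Expect a darker one to fit. The evidence covers few lines, so no fixed correction can replace this measurement.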